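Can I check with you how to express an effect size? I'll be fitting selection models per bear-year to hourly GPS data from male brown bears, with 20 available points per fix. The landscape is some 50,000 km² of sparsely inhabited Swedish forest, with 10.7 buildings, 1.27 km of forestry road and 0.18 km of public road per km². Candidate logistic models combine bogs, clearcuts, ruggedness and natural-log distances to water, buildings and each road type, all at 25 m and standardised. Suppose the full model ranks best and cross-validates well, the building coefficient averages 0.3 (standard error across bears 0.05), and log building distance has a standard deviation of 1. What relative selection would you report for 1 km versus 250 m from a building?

The coefficient is per standard deviation of log distance, so the fourfold distance ratio is what counts. With a standard deviation of 1, that is ln(4), or 1.39 units, giving exp(0.3 × 1.39) ≈ 1.52.

Could roads track buildings too closely to separate them? Public roads probably do somewhat, but severe collinearity would make individual estimates swing widely, and your mean is six standard errors from zero, so I'm comfortable using it.

I'd report about 1.5 times the relative selection at 1 km as at 250 m, holding other covariates constant, with an approximate 95% confidence interval of 1.3 to 1.7.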